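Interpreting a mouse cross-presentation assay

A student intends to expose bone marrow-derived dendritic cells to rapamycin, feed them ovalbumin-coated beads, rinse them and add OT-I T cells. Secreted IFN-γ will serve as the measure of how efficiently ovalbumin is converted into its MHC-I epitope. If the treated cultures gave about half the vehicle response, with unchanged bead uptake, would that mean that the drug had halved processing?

An IFN-γ reading arises from a chain of events: antigen is taken up, processed and displayed, the presenting cell stimulates a T cell, and the T cell secretes cytokine. A loss anywhere along that chain lowers the reading, so a halved response does not establish halved processing.

In human EBV-transformed B cells and T2 cells, rapamycin lowers the IFN-γ elicited even by minimal peptide, despite thorough washing and normal early viability, uptake and MHC-I. General suppression is the probable explanation. In mouse dendritic cells this is a risk to test, starting with drug versus vehicle on subsaturating minimal peptide and the usual rinse. An unchanged response makes general suppression unlikely.

The main experiment should pair beads with peptide at every drug concentration, both adjusted to similar, subsaturating responses. Express each as a fraction of its own vehicle control and compare the fractions directly. If both were halved, there would be no evidence of a processing change. The student should add the peptide arm and pursue only a difference from it that bead uptake cannot account for.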